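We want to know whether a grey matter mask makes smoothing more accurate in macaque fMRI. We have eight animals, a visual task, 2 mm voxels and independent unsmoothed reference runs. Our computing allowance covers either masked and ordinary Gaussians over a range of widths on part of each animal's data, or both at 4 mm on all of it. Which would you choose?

Look at what else changes when the mask goes on. If a treatment alters a second quantity that your score responds to, its apparent merit may belong to that quantity. Maps of Neanderthal ancestry offer a warning: segments are longer where recombination is low, and probably easier to find, so detectability can masquerade as favourable selection.

A mask removes neighbours, leaving fewer voxels in each average even at identical width. Your voxels are comparable to cortical thickness, so I suspect a substantial gap, though its size in macaques needs measuring. With an unsmoothed reference, masking could win just by blurring less.

Take the range of widths, and include zero. For each setting, smooth unit-variance white noise on the animal's own grid and record the grey matter median of 1/output variance, the effective number of voxels averaged. Include an ordinary Gaussian narrow enough to match each masked setting, then plot accuracy against that number. A shared curve would mean that averaging suffices to explain the difference, while an advantage at matched values would support the mask.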